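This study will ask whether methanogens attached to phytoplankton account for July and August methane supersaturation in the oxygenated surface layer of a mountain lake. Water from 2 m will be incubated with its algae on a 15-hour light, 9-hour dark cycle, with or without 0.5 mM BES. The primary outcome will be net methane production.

The direction of the BES response will be examined before any attribution. Under these conditions the inhibitor increases net production in around a third of incubations, by a mechanism still unidentified. Control minus BES therefore cannot be taken automatically as methanogen activity, and a zero difference could conceal inhibition.

On each of four dates, triplicates will be sampled every 12 hours for 96 hours to capture any rise following a dip. Matching dark bottles will test light dependence, and 0.22 μm filtrate will test for abiotic production.

Attribution will depend on mcrA and methanogen 16S rRNA genes and transcripts in the particulate material. These will be measured at both 0 and 96 hours, since initial expression can fade, and will not be converted into rates.

Dates with higher production under BES will receive no subtraction estimate. Unchanged production with expressed markers will remain unresolved, while production without markers throughout will prompt a search for other sources. We will conclude that methanogens contribute where reduced production and marker expression coincide.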